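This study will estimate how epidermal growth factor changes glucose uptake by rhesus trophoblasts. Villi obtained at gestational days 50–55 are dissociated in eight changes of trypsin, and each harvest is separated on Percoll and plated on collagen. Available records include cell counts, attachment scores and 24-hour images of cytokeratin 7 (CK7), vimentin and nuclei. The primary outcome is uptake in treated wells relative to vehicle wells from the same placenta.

Culture eligibility will be settled before uptake is analysed. Harvests 4–8 will be the candidate material, and harvests 1–3 will be reported separately. Favouring the earliest harvests to avoid stroma could select sparse, poorly attaching cultures dominated by unidentified CK7/vimentin double-positive cells, whose uptake would be credited to trophoblasts. Later harvests can be much richer and cleaner, with little stroma remaining after separation and plating.

We will score 100–200 cells per field and define purity as 100 × (CK7-positive cells − double-positive cells) / total nuclei. Eligibility requires at least 90% purity and good attachment. CK7 positivity alone will not qualify a culture, since it includes the main impurity. Vimentin-only cells will be tabulated to detect any real stromal increase.

Because the division after harvest 3 has limited support, we will plot purity and yield against cumulative digestion time and make any revision while blind to uptake.

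For eligible cultures, we will calculate one log ratio of treated to vehicle uptake per cell for each placenta, then report the mean and its 95% confidence interval across placentas.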